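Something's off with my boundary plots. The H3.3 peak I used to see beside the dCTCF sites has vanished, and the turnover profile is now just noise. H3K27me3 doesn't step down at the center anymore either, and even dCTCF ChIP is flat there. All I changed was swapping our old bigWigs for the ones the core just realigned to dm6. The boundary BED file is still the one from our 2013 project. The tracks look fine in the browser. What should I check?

Your 2013 BED is almost certainly in dm3 coordinates, since dm6 came out in 2014. The tracks look fine on their own, but you're now sampling the wrong positions.

1. Convert the BED with UCSC liftOver and the dm3ToDm6 chain, adding "chr" prefixes first if needed. Check how many sites fail to map.
2. Match chromosome names to the bigWigs, such as chr2L versus 2L, because mismatches can produce empty rows.
3. Load both BEDs over the new dCTCF track. The lifted sites should sit on peaks.
4. Replot dCTCF first, keeping any strand column that orients the H3K27me3 step.

If it's still flat, confirm the original assembly, or call dCTCF peaks on dm6 and redefine the boundaries. Lift any old blacklists and annotations too.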